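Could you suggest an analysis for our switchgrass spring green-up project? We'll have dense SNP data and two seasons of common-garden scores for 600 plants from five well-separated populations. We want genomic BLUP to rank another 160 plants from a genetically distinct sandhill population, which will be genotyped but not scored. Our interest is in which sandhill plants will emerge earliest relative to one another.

The customary analysis fits population or principal components as fixed effects and validates on random folds, but those terms can damage your ranking while the folds hide the damage. The models nearly tie for populations represented in training. For a distinct switchgrass population outside it, expect a population factor to reduce the correlation with observed scores by around 0.05, sometimes 0.2. Components are mostly harmless, yet now and then cost up to 0.4.

Poor extrapolation of component slopes and lost information about allele effects are possible reasons, though neither has been tested. Here is how I would proceed.

First, remove block and season effects from the scores while leaving genetic population differences intact. Avoid centring the populations separately, as that largely recreates the factor.

Second, construct the relationship matrix from all 760 plants. Fit genomic BLUP with random genetic values and one fixed intercept. This is the most important choice, and in switchgrass like yours its downside is only about 0.02.

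Third, test it yourself, because labs disagree in what they find. Train on four scored populations and predict the fifth, rotating through all five. Do this for the intercept model, a version with a population factor, and a version with four components computed from genotypes that include the withheld plants.

Fourth, calculate each model's correlation within each withheld population, using exactly the same plants. Resample those plants jointly across models to get intervals on the differences. Use within-family correlations if you intend to select among siblings.

Fifth, review the worst population as well as the average. Some populations escape almost untouched, so ties do not show that structure terms are safe for the sandhill plants. Very wide intervals, or no predictive ability in any model, leave the comparison undecided.

Finally, refit with all 600 scored plants. Unless a structure version has won consistently, use the intercept model and select the sandhill plants with the earliest predicted green-up.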